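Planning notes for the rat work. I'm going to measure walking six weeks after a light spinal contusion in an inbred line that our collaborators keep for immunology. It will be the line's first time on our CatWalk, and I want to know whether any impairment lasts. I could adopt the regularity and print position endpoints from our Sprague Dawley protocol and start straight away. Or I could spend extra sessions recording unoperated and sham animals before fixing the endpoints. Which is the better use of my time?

The line is new to our walkway, so I don't know how its healthy animals score. That matters in mice. A/J male shams already score poorly on regularity and print position, and eight weeks after mild contusion those measures can miss a deficit that girdle and four-paw support detect. For rats, this is a risk to check.

Before surgery, I'll collect at least three uninterrupted crossings each from a few animals, with speeds, alongside Sprague Dawleys. I'll repeat that in shams at week six and inspect the paw labels. Poor scores confined to slow runs would point to speed, while poor scores at matched speeds would point to the line's own gait.

With a poor baseline, I'd first try time on four paws and time on the fore or hind pair alone, confirming that they separate injured rats from same-line shams and checking the effect of speed adjustment. With a good baseline, I'd keep our usual endpoints. Either way, I'll read null results alongside open-field locomotor scores.

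I'm taking the second option and booking the extra sessions.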